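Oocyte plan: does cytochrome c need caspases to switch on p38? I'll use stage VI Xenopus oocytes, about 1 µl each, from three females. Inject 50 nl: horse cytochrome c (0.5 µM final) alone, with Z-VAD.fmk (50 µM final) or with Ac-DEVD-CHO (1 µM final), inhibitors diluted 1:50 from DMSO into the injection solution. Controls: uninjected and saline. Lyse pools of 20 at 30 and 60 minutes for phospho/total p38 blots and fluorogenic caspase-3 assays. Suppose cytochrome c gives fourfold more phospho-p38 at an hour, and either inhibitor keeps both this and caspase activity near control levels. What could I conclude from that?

Let's start with what else arrives with the inhibitors. A 1:50 dilution puts 2% DMSO in the needle, and 50 nl into 1 µl leaves about 0.1% in the oocyte. The cytochrome c alone group lacks this, but DMSO would have to abolish both caspase activation and a fourfold p38 response to fool us. That is very unlikely at this level, and we can easily match it.

Next we ask whether the inhibitors could act elsewhere. Z-VAD.fmk at 50 µM can hit other cysteine proteases, such as cathepsins. However, Ac-DEVD-CHO has a different sequence and reactive group, and works here at only 1 µM. We would need both to share an off-target that controls p38, which is much less plausible than their shared action on caspases. Our activity assay supports that action, although inhibitor carried into the lysate could contribute to the low reading.

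So we can conclude that cytochrome c-induced p38 phosphorylation in these oocytes requires caspase activity over the first hour, placing caspases upstream of p38. A caspase-3-like enzyme is the likeliest participant, but these inhibitors cannot identify the individual caspase or the substrate that links it to p38.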